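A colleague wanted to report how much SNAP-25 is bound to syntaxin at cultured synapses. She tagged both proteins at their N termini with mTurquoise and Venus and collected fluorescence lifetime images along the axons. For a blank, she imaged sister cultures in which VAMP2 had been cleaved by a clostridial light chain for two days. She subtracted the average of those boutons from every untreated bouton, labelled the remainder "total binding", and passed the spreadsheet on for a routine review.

The blank contains real binding, so the subtraction makes her totals roughly 10–15 percentage points too low. Removing VAMP2 prevents stable ternary complexes, but FRET needs only the two labelled proteins to be close. Prolonged silencing nearly empties the post-fusion cis pool shared by boutons and shafts. It leaves about 12% SNAP-25/syntaxin binding in boutons, which therefore still stand out. Her remainder is closer to the cis pool than to the total.

She should undo the subtraction and rework the analysis.

First, she should fit each decay with components of about 0.5 and 3.5 ns. If the fit ignores incomplete decay, each amplitude must be multiplied by 1 − exp(−T/τ), where T is the pulse interval and τ is that component's lifetime. The fast share of the summed amplitudes, A1, gives the total bound fraction.

Second, she should compare only cells with near-endogenous acceptor, calibrated by immunostaining, since more acceptor raises A1 roughly in proportion.

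Third, she should subtract the adjacent shaft's A1 from each untreated bouton's A1. This estimates the trans pool, typically 10–14%, provided that cis complexes have equilibrated and the shaft has no docked vesicles.

Fourth, she should check the split using syntaxin and VAMP2. C-terminal tags report cis complexes alone and should read alike in both compartments. The N-terminal total for that pair minus this cis value should agree with shaft subtraction.

Fifth, she should compare her silenced boutons with the trans estimate, expecting rough agreement.

Finally, she should confirm VAMP2 loss by staining, verify that the shaft signal has gone, and check that a homotypic pair gives negligible binding. If these checks pass, failed cleavage and crowding are unlikely explanations.

Her report can suggest binary complexes organised by the active zone, while noting that this is inferred and tethering may contribute. The residual value does not show that these boutons are ready to release.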